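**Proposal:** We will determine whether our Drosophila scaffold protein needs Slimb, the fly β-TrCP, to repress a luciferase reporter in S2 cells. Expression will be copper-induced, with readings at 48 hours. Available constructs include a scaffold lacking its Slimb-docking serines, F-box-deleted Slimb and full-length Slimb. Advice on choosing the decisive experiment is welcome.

**Review:** Your constructs offer two interventions with a single target, the docking surface. Erasing a surface and masking it can each displace all its users, so the second experiment inherits the ambiguity of the first. Lost repression with both the serine mutant and truncated Slimb could therefore be attributed to the ligase when another binder is responsible. Even if full-length Slimb does nothing, you could claim only that the motif is needed.

For flies this is a suspicion to check. It arises from HIV-1 Vpu, whose need for β-TrCP against tetherin differs between labs.

Please make removal of endogenous Slimb the decisive experiment. Repression that survives RNAi would not establish independence, so use a knockout, inducible if necessary, with add-back. Compare wild-type and mutant scaffold in each background, normalised to its own empty vector. A wild-type advantage that vanishes without Slimb and returns with it would justify your claim.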